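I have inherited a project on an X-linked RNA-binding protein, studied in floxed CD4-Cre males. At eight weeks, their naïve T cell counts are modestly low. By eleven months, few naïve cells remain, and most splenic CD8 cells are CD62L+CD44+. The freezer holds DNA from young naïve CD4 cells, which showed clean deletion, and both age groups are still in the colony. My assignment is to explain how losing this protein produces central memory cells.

I notice that nobody has genotyped the population I am supposed to explain. Young naïve CD4 DNA tells me nothing about old CD8 cells. If mutants fade and divide badly, the tiny fraction that avoided deletion could take over, becoming CD44-high as it expands.

So my first job is a sort. At both ages, I will collect naïve, CD62L−CD44+, and CD62L+CD44+ cells from each lineage, then use PCR to distinguish floxed from deleted alleles. CD4 cells stay in the plan even if their profile looks less striking.

For samples with two bands, I will calculate r = 2^(−ΔΔCt) from qPCR of the floxed exon, using an unaffected locus as reference and Cre-negative floxed males as calibrators. These males have one copy, so r is the undeleted cell fraction, and mutant number equals subset count × (1 − r).

An intact gene would mean replacement of failing mutants, with no evidence that they become memory cells. I would then test persistence and division in young, verified mutants. If deletion is complete, differentiation remains a candidate, alongside homeostatic expansion.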